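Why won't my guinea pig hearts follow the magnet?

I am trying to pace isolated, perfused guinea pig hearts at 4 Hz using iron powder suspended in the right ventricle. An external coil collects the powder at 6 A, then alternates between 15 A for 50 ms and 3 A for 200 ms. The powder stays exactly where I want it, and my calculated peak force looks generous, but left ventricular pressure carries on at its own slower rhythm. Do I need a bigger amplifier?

Change the 3 A to zero before you buy anything. A baseline like that keeps powder in place but can almost eliminate capture. The likely explanation is that the muscle responds to impact and rapid deformation. With the field off, the clump loosens, and the next pulse throws it against the wall. With the field always on, the pulse just squeezes a clump that is already there. Your static force calculation cannot distinguish these cases, and neither can a peak-to-baseline ratio.

Here is how I would run it.

1. Gather the powder with your steady 6 A while injecting, and continue for 30–60 seconds. Start pulsing only after that.
2. Apply square pulses of 12 A for 50 ms, with 0 A for the remaining 200 ms. The long gap matters too, because a brief interruption scarcely paces. Avoid ramps and sine waves.
3. Measure the actual coil current. Each edge takes roughly inductance × current change / driver voltage, and about 20 ms is fast enough. Use a low-coercivity core so that the field vanishes with the current.
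4. Count pressure beats locked to the pulses. Electrical recordings will be contaminated by the coil.
5. If you want a slower rate, keep the pulse at 30–60 ms and extend the gap.

You can test the diagnosis in a heart that has just failed on your old program by switching waveforms without adding powder. If it starts following, the particles were there and the waveform was responsible.

Some powder will now escape with the flow, and capture may fade within seconds. Accept that loss, since restoring the baseline would cost you the pacing. The impact explanation is inferred, and very small baselines and intermediate gaps are not characterized, so confirm the timing against pressure in your own preparation.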